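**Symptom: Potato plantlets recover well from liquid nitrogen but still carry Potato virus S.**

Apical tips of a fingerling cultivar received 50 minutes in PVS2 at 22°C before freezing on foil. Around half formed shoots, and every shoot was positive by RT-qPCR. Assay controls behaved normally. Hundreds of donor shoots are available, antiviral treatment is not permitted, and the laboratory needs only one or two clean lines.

Most people first cut the PVS2 time, hoping that more ice will destroy the infected cells. A very short exposure does reduce regrowth, but expect the survivors to remain infected. Moderate extensions also tend to fail. Instead, **prolong the exposure until only about 3–5% of frozen tips regrow.** Keep the freezing step, because soaking alone does not clear the virus. The combined stresses may kill infected cells beside the meristem, although this is unproven.

1. Cut 1 mm apical tips. Preculture them in 0.3 M sucrose for 24 hours and in 0.7 M for 16 hours.
2. Run pilot groups for 120, 135 and 150 minutes in PVS2 at 22°C. Time them closely, since regrowth can collapse within 15 minutes.
3. Freeze the tips on foil in liquid nitrogen for one hour.
4. Thaw in 1.2 M sucrose prewarmed to 40°C, and leave for 20 minutes at room temperature. Hold overnight on 0.6 M sucrose, then move to recovery medium, with the first week in darkness.
5. Select the time that leaves a few percent forming organized shoots. Many tips stay alive without ever making one, so survival is a misleading score.
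6. Calculate the main batch as ln(0.05)/ln(1−y) for a 95% chance of at least one clean plant, where y is the regrowth fraction times the clean fraction. Assuming y is 1/60 gives about 180 tips. Cut extra, because that yield is uncertain.
7. Test all regenerants by RT-qPCR at three months, expecting many to remain positive. Retest negatives after three months in the greenhouse.

Both the timing and the regrowth target rest on little evidence, so let your own assays confirm them. If antivirals become permissible, prefer four weeks on 100 mg/L ribavirin, followed by 60 minutes in PVS2 and freezing.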